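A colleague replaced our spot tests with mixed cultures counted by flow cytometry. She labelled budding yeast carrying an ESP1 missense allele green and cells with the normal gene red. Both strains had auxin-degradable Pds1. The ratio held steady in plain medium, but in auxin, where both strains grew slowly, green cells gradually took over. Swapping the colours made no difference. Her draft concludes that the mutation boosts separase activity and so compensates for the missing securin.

The fitness advantage is convincing, but its interpretation may be backwards. A degron can leave some securin, probably enough to activate separase while failing to contain it. A weaker separase would then win the competition.

She should compete the degron strain carrying an extra wild-type ESP1 on a centromeric plasmid against an empty-vector partner, under plasmid selection, with and without auxin. If the extra copy loses specifically in auxin, her winning allele reads as less active. If it wins, excess activity is not the problem. A tie leaves the direction unknown, however precise the cell counts are.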